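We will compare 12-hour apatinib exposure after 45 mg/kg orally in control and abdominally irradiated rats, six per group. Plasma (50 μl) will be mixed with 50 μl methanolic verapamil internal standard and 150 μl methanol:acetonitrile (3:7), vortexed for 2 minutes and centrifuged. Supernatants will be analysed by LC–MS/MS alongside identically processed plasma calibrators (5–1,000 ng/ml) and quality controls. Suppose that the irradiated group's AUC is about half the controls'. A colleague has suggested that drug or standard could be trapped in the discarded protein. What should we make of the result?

My first question is how much drug the pellet could hold. Fifty microlitres of plasma contains roughly 3 mg of protein and receives 200 μl of organic solvent, making the mixture 80% organic. That denatures the proteins and disrupts the reversible binding of apatinib and verapamil, both of which should stay dissolved at these concentrations. The wet pellet might retain roughly 10–20 μl of the 250 μl, but that liquid has the same concentration as the supernatant, so discarding it leaves the drug-to-standard ratio unchanged.

Could anything saturate? At 1,000 ng/ml, apatinib is about 2.5 μM, against several hundred micromolar albumin, and the extract holds only 50 ng. Neither solvent capacity nor bulk protein binding is near its limit, and two minutes of vortexing is ample for release. Any consistent fractional loss also occurs in the identically processed plasma calibrators and cancels.

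To create this result, then, apatinib recovery relative to verapamil would have to halve specifically in irradiated plasma. Irradiation can lower albumin and raise acute-phase proteins, but I see little reason for that to matter so much after denaturation. Even a fall in recovery from 90% to 80% would explain only an 11% decrease. Trapping more verapamil would actually raise the apparent apatinib concentration.

I also wonder whether peaks could exceed 1,000 ng/ml at this dose. Those samples would need dilution with blank plasma, but detector saturation would flatten the higher control values and shrink the difference.

I would take the result as a real, roughly twofold reduction in total plasma apatinib exposure over 12 hours. Protein trapping is not a credible explanation, and the extraction can stay as planned. Reduced or delayed absorption from the injured gut is plausible, although oral AUC alone cannot separate that from altered clearance.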